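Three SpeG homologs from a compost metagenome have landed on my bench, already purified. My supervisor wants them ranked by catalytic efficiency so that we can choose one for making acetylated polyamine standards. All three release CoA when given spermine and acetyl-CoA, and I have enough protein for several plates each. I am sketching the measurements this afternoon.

A ranking is useless if it mostly reflects my pipetting order. SpeG binds polyamine between subunits as well as at the active site, and prior exposure seems to switch it into a faster state. If I dilute in plain buffer and start with protein, I could underrate a good candidate by something like a thousand times and see spermine cooperativity that disappears with priming.

So spermine stays with each protein all the way down. I will store them in 4 mM, make 40× working stocks in 0.4 mM, and dilute those twentyfold into double-strength test solutions. That carries an extra 10 µM into each reaction, which belongs on my concentration axis. After pre-incubation, I will start with an equal volume of 2 mM acetyl-CoA. I need to try progressively longer waits until rates hold steady, and keep substrate use around 10%.

I cannot assume that these homologs all have the allosteric site or benefit equally. Each gets an unprimed control with the same detergent, temperature and concentrations. My table will list Hill and hyperbolic fits alongside the addition order.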